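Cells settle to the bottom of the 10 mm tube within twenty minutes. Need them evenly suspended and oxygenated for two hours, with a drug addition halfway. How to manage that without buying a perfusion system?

I'd raise the medium's density to slow settling and oxygenate through a homemade line.

1. Suspend the cells in isotonic Percoll or iodixanol medium near their own density, roughly 1.05–1.07 g/mL for cultured cells or 1.10 for erythrocytes.
2. Run fine PTFE tubing through a vented cap. Bubble humidified oxygen slowly between acquisition blocks to mix without spoiling the shim, including 5% CO2 for bicarbonate media. Adding 0.1% Pluronic F-68 limits bubble damage.
3. Preload a second line with drug, inject at one hour and bubble to mix.

Rehearse on the bench, checking viability, pH and drug response. For erythrocytes, which consume little oxygen, simply ejecting and inverting every five to ten minutes may suffice. Dense, respiring cells do better in agarose threads with gravity-fed medium.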